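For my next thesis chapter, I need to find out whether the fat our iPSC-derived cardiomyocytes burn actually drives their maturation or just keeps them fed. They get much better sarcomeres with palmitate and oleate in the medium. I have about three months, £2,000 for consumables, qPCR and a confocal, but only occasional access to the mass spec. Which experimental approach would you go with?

I'd block fat oxidation and ask whether another fuel can restore maturation. Use four arms: BSA alone, your palmitate and oleate medium, fats with CPT1 inhibited, and inhibited cells given a replacement fuel, such as 2 mM pyruvate plus 2 mM beta-hydroxybutyrate. Keep glucose, BSA and carnitine (about 0.5 mM) matched, and include inhibitor-only and replacement-only controls.

Spend three weeks piloting etomoxir at around 3 to 10 µM, since high doses disturb CoA and complex I. Use your first mass spec slot to confirm that it reduces labelling of citrate from carbon-13 palmitate. Check viability and lipid droplets too, because unburned palmitate can damage sarcomeres. If it does, lower palmitate relative to oleate.

Then run two-week treatments on three independent differentiations, staggered to leave the last month for analysis and repeats. Make blinded alpha-actinin measurements of sarcomere length and alignment your primary outcome, supported by TNNI3/TNNI1 and MYL2/MYL7 ratios. Measure ATP per cell and record beating to check that the replacement actually feeds them.

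If blocking oxidation prevents maturation and replacement fuel restores it, fat is probably acting mainly as fuel. If energy status recovers but maturation doesn't, that supports a specific role for fat oxidation. If maturation survives a confirmed block, look towards lipid signalling or membrane synthesis, and try the PPAR alpha agonist GW7647 at about 1 µM without fats. Replacement fuels also supply acetyl-CoA, so a rescue won't exclude a role for histone acetylation.

Allow roughly £800 for culture, £700 for assays and £500 for compounds and tracer. CPT2 knockdown is the better option if etomoxir proves toxic and you already have transfection working.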